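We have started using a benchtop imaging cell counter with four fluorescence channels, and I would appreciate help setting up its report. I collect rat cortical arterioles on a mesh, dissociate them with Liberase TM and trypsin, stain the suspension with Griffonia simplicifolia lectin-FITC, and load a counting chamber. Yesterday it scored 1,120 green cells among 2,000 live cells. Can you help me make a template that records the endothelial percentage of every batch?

A template that equates green with endothelium would report 56% while probably counting smooth muscle, overstating your endothelial share roughly twofold or more. Despite its use on mouse brain endothelium, this lectin binds smooth muscle in rat arterioles prepared your way, and the CD31-positive cells stay unstained. Photographing the suspension instead of running it through a flow cytometer does not change which cells bind it.

Experience varies among labs and the evidence is still slim, so build a check into your setup.

1. Keep the input consistent. Remove meninges and myelin, pass gently digested cortex through a 10 µm mesh, and dissociate the retained vessels separately from the filtrate.
2. Assign your four channels to lectin-FITC, anti-CD31-PE, anti-CD11b and a viability dye. Use single-stained controls to check bleed-through.
3. Inspect lectin against CD31, which is the decisive step. You should see two separate sets of cells. Reject touching pairs, which can look double-positive. If many true single cells carry both labels, lectin alone cannot identify smooth muscle in your samples.
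4. Define endothelial percentage as 100 times the CD31-positive, CD11b-negative count divided by all live single cells.
5. Define smooth muscle percentage as 100 times the lectin-positive, CD31-negative, CD11b-negative count divided by the same total.
6. Isolate cells for confirmation from a separate aliquot. Label CD31 and CD11b with PE antibodies, remove those cells with anti-PE magnetic beads, and collect the lectin-stained cells with anti-FITC beads.
7. Run quantitative RT-PCR against whole cortex and the PE-positive fraction. Look for enrichment of Acta2 and Myh11 and depletion of endothelial, myeloid, glial and neuronal markers.

For now, log yesterday's 56% as lectin-positive, presumptive vascular smooth muscle. Repeat the co-stain whenever you switch lectin product, enzymes or disease model.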